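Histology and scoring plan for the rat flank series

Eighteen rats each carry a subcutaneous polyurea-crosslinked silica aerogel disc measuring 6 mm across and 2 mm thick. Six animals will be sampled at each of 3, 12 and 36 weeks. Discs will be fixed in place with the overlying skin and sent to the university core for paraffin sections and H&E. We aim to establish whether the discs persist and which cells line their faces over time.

The order to the core will read: "Cut at 5 µm, collect on egg albumin-coated glass, keep spare sections, and do not substitute other adhesive slides." This instruction protects both endpoints. On Superfrost, silane or poly-L-lysine, a well-cut disc is liable to wash away in the first stages of staining, and its lining cells may go too. Albumin can keep it in position through to the finished slide.

No dependable retention rate is available, so the core will first stain one week-3 section alongside a disc that was never implanted. Photographs taken before dewaxing and after coverslipping will separate microtomy or transfer losses from adhesion failures. We will release the remaining blocks when both specimens stay attached.

Persistence will be judged from disc measurements at necropsy together with the retained profiles. The pathologist will know the coating and use the unimplanted disc to recognize striations and dark patches. If a disc recorded at necropsy is absent even from recuts, its area and any torn border will be entered as "not assessable," with no inference of resorption.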